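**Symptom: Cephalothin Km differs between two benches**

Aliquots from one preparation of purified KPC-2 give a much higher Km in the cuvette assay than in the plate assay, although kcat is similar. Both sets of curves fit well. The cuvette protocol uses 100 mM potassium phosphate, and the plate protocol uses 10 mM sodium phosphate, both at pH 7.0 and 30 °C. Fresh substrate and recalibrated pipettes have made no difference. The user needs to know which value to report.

**Likely cause:** Both assays contain a competitive inhibitor, namely phosphate. Its Ki for KPC-2 is around 7 mM, and it probably sits in the pocket that receives the substrate's carboxylate. The expected relationship is Km,app = Km(1 + [phosphate]/Ki), so even 10 mM can roughly double Km. Inhibitor IC50 values also rise severalfold in strong phosphate. Competition preserves the hyperbolic shape, which is why neither fit gave a warning. Do not average the values or simply accept the lower one.

**Remedy**

1. Move both assays to 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA. Half a litre takes 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA. Titrate to pH 7.0 with NaOH at 30 °C.
2. Resist using 100 mM HEPES, which can itself raise Km about threefold.
3. Add up the phosphate arriving with enzyme and substrate stocks, and hold the final total under about 0.5 mM.
4. Repeat the saturation curves and report the new constants with the full conditions.

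**Confirmation**

1. Prepare phosphate at 10, 25, 50 and 100 mM, all at pH 7.0, and make a parallel HEPES series.
2. Compute I = ½Σcz² from the concentration and charge of every ion, counterions included. Add NaCl until all solutions match, or salt effects will confuse the result.
3. Collect replicated substrate curves in each solution.
4. Fit each series globally to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), with [B] standing for buffer concentration. Use an extra-sum-of-squares F-test to see whether mixed inhibition fits better.
5. Check the separate fits for increasing Km at constant kcat, and adopt a buffer concentration far below its Ki.

**Exception:** Retain phosphate to reproduce older work, or at about 10 mM to mimic cells, but label the constants as apparent.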